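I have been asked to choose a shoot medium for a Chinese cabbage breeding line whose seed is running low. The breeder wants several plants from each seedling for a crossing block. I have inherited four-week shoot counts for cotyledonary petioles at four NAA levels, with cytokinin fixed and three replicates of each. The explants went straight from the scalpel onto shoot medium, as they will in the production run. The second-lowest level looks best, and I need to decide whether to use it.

Will these counts predict what happens in production? They might mislead me if the production explants were going to meet Agrobacterium. Infection often costs around half the shoots and can raise the NAA requirement. For that job I would tune NAA on inoculated tissue and germinate the donor seedlings on 50 µM tenoxicam, since supplying it at co-cultivation or shoot induction does not appear to help.

These explants, though, go directly from cutting to shoot medium, both on the test plates and in production. Nothing infects them, so the counts already describe the tissue I will be growing. I have no reason to spend scarce seed on a pretreatment or to push the auxin higher.

I will divide total shoots by explants for each replicate, compare the means against their spread, and check that the leading medium gives normal shoots that root. If the second-lowest level holds up, I will use it with our ordinary germination medium. Each plantlet will carry its source seedling's number for the breeder.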